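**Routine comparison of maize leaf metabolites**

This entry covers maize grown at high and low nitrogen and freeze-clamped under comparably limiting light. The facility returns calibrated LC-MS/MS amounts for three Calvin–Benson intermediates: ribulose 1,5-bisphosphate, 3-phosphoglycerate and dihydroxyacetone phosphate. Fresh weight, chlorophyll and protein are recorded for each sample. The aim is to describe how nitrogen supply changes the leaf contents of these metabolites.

A calibrated peak counts molecules whether or not they participate in photosynthesis. For maize sedoheptulose 1,7-bisphosphate (SBP), much of which can stay unlabelled in ¹³CO₂, interpretation requires labelling or reanalysis without it. This panel contains no SBP, so proceed normally.

1. Use the amounts as supplied, because they measure the leaf contents you want.
2. Express them per fresh weight, chlorophyll and protein, because nitrogen changes leaf composition.
3. Compare treatments across replicate plants on each basis, because agreement shows that one denominator isn't driving the difference.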